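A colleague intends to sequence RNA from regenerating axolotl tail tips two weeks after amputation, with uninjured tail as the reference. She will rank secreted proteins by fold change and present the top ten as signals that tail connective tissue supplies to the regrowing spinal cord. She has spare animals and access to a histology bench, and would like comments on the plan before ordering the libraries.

Axolotl red cells are nucleated, and their RNA will enter these libraries along with everything else in the tail. A fold change cannot distinguish connective tissue making more of a transcript from blood bringing more of it in.

The precedent comes from adult newts. Their erythrocytes contain growth factor and metalloprotease transcripts and form clumps in the vessels of the forelimb blastema. Newtic1 is enriched in bulk RNA from that blastema, yet its protein marks the red cells. The connection is not established for axolotls or tails, and laboratories have obtained differing results, so she should check her candidates as follows.

1. Assay each in whole blood. Detection makes blood a candidate. Absence does not exclude it, because circulating cells may differ from those at the injury.

2. Where blood is positive, assay purified erythrocytes, as white cells are candidates too. In adult newts, washing cells on a 15 µm mesh and spinning the retained cells through 30% Ficoll PM400 at 100 g for 20 minutes yields a pellet of about 99% erythrocytes. If she borrows that recipe, she should inspect what it yields from axolotl blood.

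3. Stain sections of two-week regenerates with antibodies against the candidates. This step matters most, and the age must match the libraries, since the clumps seen in newts take weeks to build. She should explicitly identify erythrocytes and vessel walls, then see whether staining falls within vessels. Red cells take up nuclear dye, so a stained nucleus is no evidence of connective tissue.

4. Try in situ hybridization, because these proteins can move after secretion. She can compare each transcript in globin-positive cells and the surrounding tissue. Concentration in the red cells would point to them as a source.

The sequencing should go ahead. Until the candidates are localized, she should present them as enriched in whole tail regenerate, with erythrocytes among the possible producers.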